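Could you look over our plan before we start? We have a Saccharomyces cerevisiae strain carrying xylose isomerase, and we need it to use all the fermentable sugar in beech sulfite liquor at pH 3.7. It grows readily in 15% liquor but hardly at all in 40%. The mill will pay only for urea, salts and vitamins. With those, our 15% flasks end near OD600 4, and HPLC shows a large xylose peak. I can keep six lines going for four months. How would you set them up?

Most people would passage all six in the mill's recipe. But yeast takes hexoses first, acetate next and xylose last, and your flasks stop before finishing. Repeating that cycle may give you hardy, quick starters that still leave xylose behind.

Give four lines 10 g/L yeast extract so they can grow dense and compete on xylose. Keep two on urea and minerals. The split is a judgement and the evidence is narrow, so compare residual sugars between them as you go.

Begin at 15% liquor with 50 mM potassium hydrogen phthalate. Add 20 g/L xylose below 30% liquor, then 10 g/L up to 50%. Restart at OD600 0.1 or less, because heavy inocula survive without adapting. Transfer as growth flattens, checking that xylose is gone, and branch stalled mineral lines into extract. Whenever lag and density stop improving, step toward 90% liquor.

Finally, screen isolates from all six in strong liquor with the mill's supplements. Some extract-grown clones should finish xylose there, while others may barely grow. Rank by leftover xylose and biomass before lag.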